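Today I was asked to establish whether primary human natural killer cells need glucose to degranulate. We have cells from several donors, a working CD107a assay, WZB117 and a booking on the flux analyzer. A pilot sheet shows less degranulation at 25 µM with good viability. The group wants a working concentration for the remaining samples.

The usual choice would be the lowest concentration that works without killing the cells, but that assumes their respiration carries on and compensates. In activated human CD4+ T cells, WZB117 already reduces oxygen consumption at 1 µM and shuts down glycolysis only at roughly 100 µM. If my cells behave similarly, I could blame glucose for a respiratory problem. The evidence comes from short, serum-free assays, labs disagree, and the mechanism is unproven, so I need my own curves.

1. I'll record baseline oxygen consumption rate (OCR) and extracellular acidification rate (ECAR) in glucose-free flux medium containing glutamine.
2. Separate wells will receive vehicle or 1, 5, 12.5, 25, 50 or 100 µM drug, and I'll record for about 25 minutes. This is the decisive stretch, because an OCR drop without glucose cannot come from blocking its import.
3. I'll inject glucose to 1 g/L, then 2-deoxyglucose to 4.5 g/L to confirm that the acidification is glycolytic. Glucose itself can lower OCR, so comparisons must be time-matched.
4. I'll calculate glycolytic inhibition as 1 − ΔECAR(drug)/ΔECAR(vehicle), using the rise after glucose. Retained respiration is OCR just before glucose over baseline OCR, divided by that ratio for vehicle.
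5. A concentration passes only if glycolysis is strongly inhibited while respiration and viability remain within vehicle variation across donors. I'll retest it with the degranulation assay's medium and duration, since serum and glucose may shift potency.
6. If nothing passes, which wouldn't surprise me, I'll treat WZB117 as inhibiting both pathways and use glucose withdrawal with add-back, or galactose substitution. Any replacement drug gets the same screen.

Finally, I'll dose a respiratory inhibitor to match any OCR drop at 25 µM and measure CD107a. If it reproduces the pilot, reduced respiration alone could explain that result. I'll warn the group now that there may be no working concentration to give them.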